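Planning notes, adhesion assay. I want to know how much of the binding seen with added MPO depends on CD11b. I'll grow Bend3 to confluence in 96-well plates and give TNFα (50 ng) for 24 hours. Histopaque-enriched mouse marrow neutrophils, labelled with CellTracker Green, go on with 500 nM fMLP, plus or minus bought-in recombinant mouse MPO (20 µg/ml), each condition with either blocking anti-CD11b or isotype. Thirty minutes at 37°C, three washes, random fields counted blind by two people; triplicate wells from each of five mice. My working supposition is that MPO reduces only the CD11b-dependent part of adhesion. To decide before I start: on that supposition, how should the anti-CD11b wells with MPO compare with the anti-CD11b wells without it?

I can split adhesion into a CD11b-dependent part and a remainder carried by other molecules, such as LFA-1 and α4 integrins. The isotype wells contain both parts. With the antibody at a saturating blocking concentration, the anti-CD11b wells contain only the remainder. If MPO reduces only the first part, it has nothing left to reduce once CD11b is blocked.

Could the preparation shift that remainder through something other than MPO itself? The protein load is just 0.002%, fifty times less than even 0.1% BSA, so a bulk protein effect is implausible. The stock buffer is diluted into assay medium. Trace endotoxin would have only 30 minutes, too little to induce much new adhesion protein on endothelium that has already had a day of TNFα, and the neutrophils are all strongly stimulated by fMLP. Any extra rapid activation would tend to increase adhesion, largely through CD11b, which is blocked in both sets of wells being compared. None of this gives me a reason to change the prediction.

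For illustration, suppose isotype wells give 100 cells per field without MPO, of which 60 depend on CD11b. If MPO halves that part, the isotype count falls to 70, while the blocked wells give 40 either way. I'll average the triplicates and compare the MPO effect under isotype with that under anti-CD11b within each mouse, giving n = 5. A clear further fall with MPO despite full blockade would count against my supposition.

If the supposition is right, **the anti-CD11b wells should show about the same adhesion with MPO as without it**, with both below the isotype wells that received no MPO.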